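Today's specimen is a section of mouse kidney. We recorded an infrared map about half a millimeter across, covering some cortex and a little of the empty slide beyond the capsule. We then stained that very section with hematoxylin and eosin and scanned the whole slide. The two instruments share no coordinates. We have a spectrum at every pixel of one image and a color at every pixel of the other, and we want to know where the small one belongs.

You might cluster both images and maximize mutual information, MI. But MI only asks whether one label predicts another, so a cortex cluster lying on glass counts as agreement. Windows mixing glass and tissue can beat the true position, even when background has its own class. We must make the score prefer background on background.

First, label background 0 in both images. Threshold the integrated absorbance of the raw spectra, since scattering correction makes empty pixels look absorbing. In the scan, subtract the glass color in optical density space and mark near-white pixels. Match pixel sizes, then run k-means on the tissue, with eight spectral and ten stain clusters.

At each position, compute MI over all labels. Call the fraction of pixels that are background in both images b, and in exactly one, m. Now maximize restricted mutual information:

RMI = MI + m·log(1−α) + b·log(1 + αm/b).

Take α = 0.25, keep one logarithm base, and drop the last term when b = 0. Notice that tissue clusters still pair freely.

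The evidence comes from other organs, so check that glomeruli overlap, m is small, and the location survives changes in α and cluster counts.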